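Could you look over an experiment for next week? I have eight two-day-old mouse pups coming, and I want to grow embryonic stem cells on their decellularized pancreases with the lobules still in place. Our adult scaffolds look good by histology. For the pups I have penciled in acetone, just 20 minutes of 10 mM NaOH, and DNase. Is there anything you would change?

Add a crosslinking step before the acetone. Even your mild schedule will leave newborn matrix compacted, with broken basement membranes, once its cells are gone. Rock the intact glands in freshly made 5 mM EDC hydrochloride in 0.1 M MES, pH 4.7, for 5 minutes at room temperature. Rinse thoroughly and continue as planned. This carbodiimide secures the lobules yet leaves cells removable. Confirm open acini and loss of nuclei and E-cadherin, including a gland without EDC for comparison. Stem cells can survive on these scaffolds, though most will stay outside.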